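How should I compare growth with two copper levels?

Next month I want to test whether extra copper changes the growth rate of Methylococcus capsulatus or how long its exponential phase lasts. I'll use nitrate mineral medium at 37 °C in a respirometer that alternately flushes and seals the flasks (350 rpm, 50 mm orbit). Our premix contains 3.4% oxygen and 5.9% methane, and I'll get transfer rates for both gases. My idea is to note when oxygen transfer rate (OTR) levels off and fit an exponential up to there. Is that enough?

You need an earlier endpoint. In this system, OTR starts losing pace about six to nine hours before it becomes level. Your proposed fit would include those hours, making growth look slower and the exponential phase longer than they are. Nobody has pinned down why the curve rounds, but you can handle it as follows.

First, run both copper levels at several fills, say 8, 14 and 20 mL. When overlaying the curves, line up their exponential phases if the lags differ.

Second, estimate the maximum OTR for each fill as kLa × C*, the transfer coefficient times oxygen saturation under your premix. Use a shake-flask correlation that takes osmolality, shaking speed, orbit, flask diameter and volume. With your settings, plateaus should come in 1–2 mmol/L/h under the estimate.

Third, check that methane uptake is comfortably below its own transfer capacity. If so, and the fuller flasks slow sooner and flatten lower, near their estimates, treat the plateaus as oxygen transfer limitation.

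Fourth, and most important for your comparison, plot ln(OTR) against time for each flask. Find the first straight climb after the lag, and note where the points start falling below it. Everything between there and the plateau stays out of the fit. Locate that departure on each curve instead of subtracting a fixed number of hours.

Fifth, if the bend looks the same whatever the fill, vary nitrate and see if it shifts. Too little nitrate also bends the curve, sooner the less there is. Because the strain fixes nitrogen, it still creeps up to the same plateau, so neither rounding nor final height settles that question.

Finally, regress ln(OTR) on time within each straight section. Compare the copper treatments at matching fills, using those slopes as growth rates and the departure points as the ends of exponential growth.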